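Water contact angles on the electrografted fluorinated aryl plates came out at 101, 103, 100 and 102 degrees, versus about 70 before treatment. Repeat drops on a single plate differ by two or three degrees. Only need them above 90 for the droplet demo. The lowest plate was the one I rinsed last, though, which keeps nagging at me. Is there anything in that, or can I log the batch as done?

You can log the batch as done. The four plates span three degrees, about the same as repeat drops on a single plate, so there's no sign that they really differ. One plate had to come lowest, and there's a one in four chance that it would be the last one rinsed. Even that plate clears your requirement by ten degrees, and the rise of about 30 degrees is what you'd expect from a successful fluorinated aryl coating.

For the log, record a mean of 101.5 degrees, a range of 100 to 103, and about 70 before treatment. There's no need to rinse again, remeasure or change the procedure for the next batch.

Until the demo, keep the plates face up in a clean, covered dish and handle them by the edges. Use fresh deionised water and a dropper that has never seen detergent, since a trace of surfactant will flatten drops even on a good coating. Drops of about 5 to 10 µL stay nicely rounded, and an untreated plate alongside makes the difference easy to see.

If you plan to tilt the plates, try that beforehand, because small drops can cling even at 100 degrees. That's normal for this kind of surface, and a larger drop of around 50 µL will slide more readily.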